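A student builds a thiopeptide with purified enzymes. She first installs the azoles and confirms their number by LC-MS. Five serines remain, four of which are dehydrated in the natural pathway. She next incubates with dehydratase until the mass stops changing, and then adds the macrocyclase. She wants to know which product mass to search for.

**What should she predict?** She should expect native minus 18.011 Da. Correct azoles need not protect the fifth serine, and without ring closure it has time to react.

**How can she check before cyclizing?** She should measure the linear peptide. Losing about 90 Da during dehydration means five waters, whereas 72 Da means four.

**What if dehydratase and macrocyclase followed the azoles together?** Early closure could leave the product 18 Da heavy. Starting all enzymes together favors native product. These expectations rest on lactazole alone, so she should compare all three schedules.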